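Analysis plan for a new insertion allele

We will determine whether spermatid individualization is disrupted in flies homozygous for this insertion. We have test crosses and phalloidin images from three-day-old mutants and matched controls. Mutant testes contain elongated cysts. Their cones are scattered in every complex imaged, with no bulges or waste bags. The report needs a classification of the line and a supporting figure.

Fertility and actin staining mislead when they are used to declare a line normal. Well-aligned cones can travel without enclosing spermatids, and successful cysts can keep a male fertile, so a line that passes needs electron microscopy. This line has visibly disrupted cones and lacks bulges and waste bags. There is no reassuring result that could conceal failure, and the ordinary phalloidin analysis answers our question.

We will code the images to hide genotype and count each cyst once. For every male, we will record the fraction of complexes with scattered cones and the numbers of cystic bulges and waste bags. Genotypes will be compared with the male as the unit of replication. The figure will show these values beside representative images and the outcomes of the crosses.

If the blinded counts confirm the initial observations, we will classify the line as defective in individualization, without electron microscopy. We will make no claim that the gene acts directly in this process, since an earlier developmental fault could produce the same appearance.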